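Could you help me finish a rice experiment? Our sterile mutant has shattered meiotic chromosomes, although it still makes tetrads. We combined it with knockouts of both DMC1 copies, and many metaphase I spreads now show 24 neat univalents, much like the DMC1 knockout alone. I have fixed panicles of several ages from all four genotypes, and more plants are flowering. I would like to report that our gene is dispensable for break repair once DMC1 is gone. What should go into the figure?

Build the figure around anaphase II. A broken chromatid can pass for a whole one while it is joined to its sister, probably because cohesion keeps the pieces in place. Some cohesion persists at centromeres through the first division, so your 24 univalents could carry plenty of damage. Since your meiocytes reach the tetrad stage, you can look after the sisters part.

1. Spread slightly older anthers until you have roughly 50 or more cells at anaphase II to early telophase II per genotype, drawn from several plants. These cells decide the question. List metaphase II separately, as its sisters are still attached.
2. Count fragments and bridges in wild type, your mutant, the DMC1 knockout and the combined line. Grade severity too, because a cell with one fragment and a cell with twenty both count as damaged.
3. Tabulate univalents, tangles, bridges and fragments at metaphase I and anaphase I separately. An uneven split of whole chromosomes is expected without DMC1 and is not breakage.
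4. Calculate fragmented cells divided by cells scored for each plant and stage. Compare the combined line with both parents, treating plants as replicates. A rise between divisions beyond that in the DMC1 knockout suggests concealed damage.
5. Count filled grains per panicle. Full rescue should approach the DMC1 knockout's fertility, although this check says little if that line is also completely sterile.

Claim restored repair only if late fragmentation stays near the DMC1 knockout level and you show that breaks form, for example by staining for γH2AX in early prophase. If nearly all late cells are fragmented, describe a milder phenotype with repair still defective. Removing RAD51 function or XRCC3 as well would test whether the improvement requires recombination.

The cohesion explanation has not been tested directly, and unresolved chromatid links may also break late. Measure the difference between divisions in your own rice.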